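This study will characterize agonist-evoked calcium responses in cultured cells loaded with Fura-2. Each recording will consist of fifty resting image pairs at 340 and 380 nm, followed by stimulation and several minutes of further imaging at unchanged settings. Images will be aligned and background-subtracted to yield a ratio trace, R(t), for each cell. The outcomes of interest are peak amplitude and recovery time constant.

Because the two signals may fade unequally, constant baseline subtraction could leave drift that biases both outcomes. We will therefore first fit D(t) = a·exp(−bt), with b of either sign, to the field-averaged pre-stimulus ratio. Final frames will be excluded because calcium often remains elevated there. The curve will be extrapolated over the recording, and each trace corrected as R(t)·D(0)/D(t) before baselines, peaks or decays are measured. We will verify that unresponsive cells remain level, and flag recordings with spontaneous baseline activity as unreliable.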